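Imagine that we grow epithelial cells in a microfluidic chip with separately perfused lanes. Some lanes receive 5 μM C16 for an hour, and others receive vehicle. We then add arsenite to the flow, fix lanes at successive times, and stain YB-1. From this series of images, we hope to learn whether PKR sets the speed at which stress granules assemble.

Reserve some lanes for HuR, including drug without stress. In every cell, divide its average nuclear brightness by its average cytoplasmic brightness, and look for a fall relative to vehicle. Stain phospho-eIF2α too.

Why bother? Knowing that arsenite activates HRI won't warn you that this C16 exposure can all but stop assembly with phosphorylation unchanged. C16 shares actinomycin D's ability to redistribute HuR and TIA-1 to the cytoplasm, and granule loss accompanies that movement. The connection is correlative, from a single line, so check it on your chip before crediting PKR.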